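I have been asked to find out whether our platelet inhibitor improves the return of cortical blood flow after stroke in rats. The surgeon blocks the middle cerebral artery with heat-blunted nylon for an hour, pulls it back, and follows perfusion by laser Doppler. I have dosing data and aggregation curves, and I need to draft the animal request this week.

What will the drug have to act on once the filament is out? Plain nylon is mainly a mechanical plug. In mice, flow can return unaided to over four-fifths of baseline. If our rats behave similarly, a good inhibitor could look useless.

I need thrombosis that outlasts withdrawal, so I will coat the filament with collagen to activate platelets. After blunting, marking and disinfecting it, I will dip the end repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry it. The mouse target is about 5 µg each, calculated as a batch's dry mass gain divided by its filament count. That may hold recovery near a third of baseline.

The mouse evidence is preliminary, and I cannot assume the load transfers to rats. My request will therefore start with a vehicle-only pilot of coated and bare filaments of equal diameter, without heparin. I will require flow below 20% during occlusion and record for an hour after withdrawal. If coating leaves a lasting deficit with acceptable survival, I can size the drug study from that variance.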